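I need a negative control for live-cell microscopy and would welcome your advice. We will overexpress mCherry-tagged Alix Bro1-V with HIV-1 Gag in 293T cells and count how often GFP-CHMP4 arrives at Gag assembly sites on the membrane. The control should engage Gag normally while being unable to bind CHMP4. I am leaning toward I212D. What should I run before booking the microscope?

Most people would begin by pulling down full-length Gag with the mutant and accepting a good band. That cannot establish normal engagement, because Bro1-V binds NC through its Bro1 domain and p6 through its V domain, and one contact may be enough to give the band.

There is specific reason for care here. Wild-type Bro1-V recovers Gag without p6 and I212D does not, though this comes from blots without densitometry. The mutant apparently still recovers whole Gag, but that is anecdotal. The likeliest reading is that it hangs on by p6 with its NC contact damaged. A drop in CHMP4 arrivals might then partly reflect altered Gag binding.

Here is the plan I would follow.

1. Do the binding work with the mCherry fusions you will image. Don't substitute the Bro1 domain alone, in which I212D leaves Gag binding intact. Confirm that your wild-type fusion binds and that the mutant reaches a similar level.
2. In one experiment, test both fusions against whole Gag, Gag without p6 and Gag without NC, using equal inputs. This step matters most. Wild type must bring down all three, and any version lost only by the mutant reveals an additional defect, whether or not the residue touches Gag directly.
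3. If that happens, disable each Gag contact separately in otherwise matched constructs and image them beside the unaltered fusion, which must still recruit CHMP4. F676D disables the p6 site. Verify by pull-down that whatever change you use for the NC contact spares CHMP4 binding.
4. Regard a contact as dispensable if recruitment continues without it. If recruitment needs the contact that I212D lacks, the mutant cannot isolate the CHMP4 site's contribution.

Adopt I212D as your selective control if it binds all three Gag versions like wild type. If it loses one, treat its imaging phenotype as confounded and put another candidate through the same tests.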